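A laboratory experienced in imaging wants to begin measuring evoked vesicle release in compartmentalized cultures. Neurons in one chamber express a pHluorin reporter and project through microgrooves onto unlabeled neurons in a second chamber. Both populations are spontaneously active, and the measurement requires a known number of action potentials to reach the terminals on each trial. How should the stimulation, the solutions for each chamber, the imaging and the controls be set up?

Block fast glutamatergic transmission in both chambers and drive the labeled axons electrically, so each pulse produces one action potential. Use Tyrode's solution with 2 mM calcium, 2 mM magnesium, 10 µM NBQX and 50 µM APV at pH 7.4. Keep TTX out, since it would block conduction. If postsynaptic receptors must remain active, block only the source and keep its fluid level lower.

Place platinum electrodes across the source chamber and deliver 1 ms pulses from an isolator, starting near 10 V/cm. Raise the strength until responses plateau, then work slightly above that. If recruitment is unreliable, stimulate across the terminal chamber instead. Start with 40 to 100 pulses at 10 to 20 Hz, resting at least a minute between trains.

Image boutons beyond the groove exits with a 40x or 60x high-aperture objective at a fixed temperature. Use 2 to 10 frames per second for trains, or 50 to 100 with trial averaging for single pulses. Trigger the camera and stimulator together.

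Include unstimulated trials to measure bleaching and residual spontaneous firing, and verify pulse following with an axonal calcium indicator at low frequency. Finish by confirming that 1 µM TTX abolishes responses, then normalize to total reporter using 50 mM ammonium chloride, substituted for sodium chloride, in the terminal chamber. To measure release without retrieval, add 0.5 to 1 µM bafilomycin there.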